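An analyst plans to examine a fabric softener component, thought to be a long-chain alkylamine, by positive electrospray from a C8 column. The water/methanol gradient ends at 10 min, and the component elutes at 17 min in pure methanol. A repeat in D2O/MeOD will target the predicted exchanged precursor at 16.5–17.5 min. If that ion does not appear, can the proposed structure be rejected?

It cannot. The test treats absence at one time as absence altogether, although the solvent has changed and the peak lies in an isocratic region. Fast gradients tend to preserve retention across such changes, probably by masking differences that constant conditions allow to show. The mechanism remains unexplained.

An empty window could therefore mean either a wrong hydrogen count or a displaced peak, and a correct structure might be discarded. Anionic surfactants with a polar head and long apolar tail can elute from a C18 methanol hold up to about 10 min earlier in D2O/MeOD, as sharper peaks near the gradient's end. This amine shares their shape, but its charge and column differ, so a similar shift is suspected and needs checking.

The analyst should acquire from 8 min to beyond 17 min, and examine the full scan at 10–13 min first. The search should cover each plausible count n, with [M+D]⁺ lying (n+1) × 1.00628 above the normal ion. A long-chain amine standard run in both eluents should reveal any displacement. The structure should be judged only after the component has been located and paired by accurate mass and fragments.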